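Testing purified calcium sensors is meant to identify the best one for imaging cells. Yet the usual buffers omit magnesium, which in cells brightens some variants' baselines more than others. An important mutation can therefore look unimportant.

Imaging cells after splicing inhibition has a similar blind spot. The treatment suppresses stress granules, clumps of RNA and protein, but unstressed cells have almost none to lose. Both tests leave out the circumstance in which the factor counts.

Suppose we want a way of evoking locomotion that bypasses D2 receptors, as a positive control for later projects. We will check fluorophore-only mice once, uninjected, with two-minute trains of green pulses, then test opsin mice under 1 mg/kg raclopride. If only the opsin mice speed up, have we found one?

Again, something is declared inactive in a setting that lacks its possible partner.

| Case | Seems irrelevant | Omitted partner |
|---|---|---|
| Sensor | Mutation | Magnesium |
| Granules | Splicing inhibition | Stress |
| Mice | Light itself | Raclopride |

Raclopride can make opsin-free mice move more during illumination, perhaps because flashes stir sedated animals. A fully blocked pathway could thus be adopted as a bypass.

The claim is unproven, because undrugged controls cannot speak for drugged mice. Cross opsin and control groups with vehicle and raclopride, keeping illumination identical. Calculate light-on minus baseline distance per minute, and accept the bypass only if opsin mice reliably outgain controls when both have the drug.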